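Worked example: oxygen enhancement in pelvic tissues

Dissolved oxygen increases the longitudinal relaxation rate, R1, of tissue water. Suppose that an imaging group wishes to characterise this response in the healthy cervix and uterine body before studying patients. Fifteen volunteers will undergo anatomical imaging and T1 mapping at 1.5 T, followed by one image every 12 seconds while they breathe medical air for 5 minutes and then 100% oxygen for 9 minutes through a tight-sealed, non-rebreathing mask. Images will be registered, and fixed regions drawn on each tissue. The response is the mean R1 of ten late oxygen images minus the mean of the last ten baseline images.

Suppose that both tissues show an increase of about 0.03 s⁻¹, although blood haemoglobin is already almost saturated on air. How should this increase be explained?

Although haemoglobin can carry little more, breathing pure oxygen raises arterial oxygen tension from roughly 100 to 500–600 mmHg, adding about 1.5 mL of dissolved oxygen per 100 mL of blood. The cells continue consuming oxygen at much the same rate, so the surplus raises oxygen tension in capillaries and surrounding tissue. This develops over a few minutes, and the late images should sample it near its plateau.

A shifting baseline could contribute, since air always precedes oxygen. However, tissue R1 is roughly 1 s⁻¹, so drift would have to mimic a change of about 3% in some nine minutes. Ordinary scanner drift is typically well below that, and the air images would reveal a substantial trend. Lasting effects of the gas are also unlikely to dominate: there is no earlier exposure to contaminate the baseline, and brief hyperoxia causes only modest vasoconstriction. A return to air would demonstrate reversibility, but is not essential to the interpretation.

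The increase is best explained by additional dissolved molecular oxygen in plasma and tissue water. Oxygen is paramagnetic in solution and speeds longitudinal relaxation, whereas oxyhaemoglobin is diamagnetic. Near-saturation of haemoglobin therefore favours the effect, because more of the added oxygen remains dissolved.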